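## Slice protocols can fail in awake mice

In awake mice, one session of 5 Hz or theta-burst optogenetic stimulation of orbitofrontal cortex leaves evoked field potentials in dorsomedial striatum near control levels, although small effects remain possible. This applies to 15 minutes at 5 Hz and to 400 theta-burst pulses in 50 Hz bursts. Assuming that slice protocols transfer risks building an experiment on plasticity you never induced.

Why these protocols do little is unknown. Sustained 60 Hz stimulation, however, strongly depresses the response, matching the direction seen in slices.

## Depressing the orbitofrontal response

Use 60 Hz, which depresses responses more than either protocol above. Its advantage could reflect its pattern or far greater pulse count.

1. Stimulate Chronos in orbitofrontal cortex with 15 ms test pulses at 0.2 Hz. Set power for reliable striatal responses (8–30 mW), then record a 30-minute baseline.
2. Deliver two five-minute blocks at 60 Hz, 14 minutes apart. The second doesn't deepen the depression, but persistence beyond 14 minutes without it isn't established.
3. Record test responses for another 30 minutes.
4. Average electrodes within each animal, and compare changes with time-matched controls receiving only test pulses.

The depression could be synaptic, or it could reflect reduced cortical excitability or opsin responsiveness, so check evoked cortical spiking before calling it synaptic.

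## Other pathways and patterns

These effects are known for this preparation over tens of minutes. Persistence over days isn't established, nor is whether stronger or terminal stimulation would rescue the ineffective protocols.

Results differ between labs, and awake optogenetic stimulation doesn't itself prevent plasticity. With terminal stimulation and other opsins, theta-burst using 100 Hz bursts potentiates thalamus-to-cingulate responses in awake mice, and 1 Hz reverses potentiation or reduces transmission in several pathways. Transfer varies, so assume neither success nor failure, and check your preparation.

## Checking your protocol

One workable check is to follow these steps with your preparation and protocol, calculating a confidence interval across animals for the difference from controls. This shows whether responses change, but not why.

- If the predicted difference is clear and lasts, keep the protocol.
- If the interval is wide, add animals.
- If responses clearly match controls, confirm that they can change, then vary dose, pattern or site. As orbitofrontal positive controls, try 60 Hz for depression or cocaine (20 mg/kg, intraperitoneal) for enhancement.

## Choosing a protocol

Keep a slice protocol under its original slice conditions, or if already validated in your awake preparation with the same pathway, opsin, site and dose. To depress orbitofrontal-striatal responses in awake mice, use two 60 Hz blocks, with controls. Otherwise, run the check first.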